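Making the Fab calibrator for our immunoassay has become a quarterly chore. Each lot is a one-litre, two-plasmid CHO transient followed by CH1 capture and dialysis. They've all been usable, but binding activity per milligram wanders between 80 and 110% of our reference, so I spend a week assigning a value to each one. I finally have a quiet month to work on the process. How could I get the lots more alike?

I'd add a light chain affinity step, then make one large lot to last several years. My first suspect for the wandering is a variable amount of heavy chain (Fd) dimer. CH1 capture removes free light chain and its dimers, but retains Fd dimer, which counts towards A280, generally won't bind antigen and looks much like Fab on a gel or SEC. Its share can shift with the chain balance in each transfection. Only some VH sequences form it, so check before changing the process.

Spend the first week testing retains of your best and worst lots, plus the reference. Assay them together in three independent runs, since assay noise could explain a good part of that spread. Then pass some of each over kappa or lambda resin, as appropriate, well below capacity. Inactive protein of about 50 kDa in the flow-through, more of it in weaker lots, points to Fd dimer, and nonreduced intact mass will confirm it. Run analytical SEC too, because aggregate is the next candidate.

In week two, compare heavy to light plasmid ratios of 1:1, 1:2 and 1:3 in 30 mL cultures, adding 1:5 if you found dimer, and choose on active Fab yield. Then fix the ratio, plasmid stocks, passage range, cell density and harvest day, harvesting above roughly 80% viability to limit clipping.

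Use the remaining time for a three to five litre batch. Run CH1 followed by the light chain resin, neutralizing each eluate promptly, and add preparative SEC if aggregate exceeds a few percent. If the retains showed no Fd dimer, use SEC or cation exchange as the second step instead. Pool everything, measure A280 before adding carrier protein, and store single-use aliquots at −80 °C in two freezers. Assign the value once and check stability every six months. A stable pool is only worthwhile if demand outgrows this.

Cleaner material may consistently read above 100%, because your reference may contain inactive protein too. Bridge old and new with controls and real samples so your reported results don't shift.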